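Does a reaction mixture make only what we ask of it? In some RNA sequencing libraries, a step meant to mark the ends of transcripts also generates byproducts carrying the primer's sequence, possibly because the copying enzyme treats the primer's free end like a transcript's.

In oxygenase assays, supplementary iron can leave an isomer in place of the true peroxide product, probably by cleaving its fragile oxygen–oxygen bond. Both procedures manufacture forms that are then credited to the biology.

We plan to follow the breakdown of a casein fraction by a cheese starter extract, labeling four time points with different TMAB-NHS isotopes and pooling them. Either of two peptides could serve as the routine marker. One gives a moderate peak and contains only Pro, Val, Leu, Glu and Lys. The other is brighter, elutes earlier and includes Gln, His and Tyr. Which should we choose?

Every time point passes through a separate reagent preparation, which may convert susceptible molecules to a different extent. As with the primer and the peroxide, something in the tube offers an unintended target: TMAB-NHS impurities can iodinate Tyr and His and cyanylate Cys. Uneven loss of the brighter peptide could distort the apparent rate either way, though this needs checking with our batches. Unlike spurious reads, these byproducts can't simply be filtered out, because their parent peak stays depleted.

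1. Choose the first peptide.
2. Search for iodination (+125.897 and +251.793 Da) and cyanylation (+24.995 Da).
3. Label identical untreated aliquots with all four tags.
4. Keep every Cys, Tyr or His peptide out of quantification, even when unmodified, unless those aliquots show equal channels and negligible side products.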